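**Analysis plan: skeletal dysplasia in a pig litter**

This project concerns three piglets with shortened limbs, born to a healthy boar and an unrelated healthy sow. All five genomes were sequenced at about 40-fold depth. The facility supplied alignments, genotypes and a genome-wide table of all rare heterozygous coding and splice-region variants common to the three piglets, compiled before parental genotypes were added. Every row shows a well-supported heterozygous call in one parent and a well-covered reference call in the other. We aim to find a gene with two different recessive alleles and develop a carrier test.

Filtering on parental origin loses a true pair when a parent's allele goes uncalled, most often in repetitive sequence. The sign is a variant that the affected offspring share but neither parent appears to carry. Our table was compiled without parental conditions, and every entry has a parent of origin. Nothing is unassigned, so we will use the standard inheritance filter without an added review of parental alignments.

1. We will classify each variant as paternal or maternal from the supplied genotypes and group the variants by gene.

2. We will retain genes containing at least one variant from the boar and at least one from the sow. Genes whose variants all come from one parent will be removed, because those variants lie on the same copy in the piglets.

3. We will rank the retained pairs by predicted consequence, conservation and frequency in other pigs. A known role in bone or cartilage will raise a gene's rank but will not be required.

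4. We will confirm the leading pairs by Sanger sequencing in the three piglets and both parents.

5. We will genotype any healthy littermates that can be sampled. Under complete penetrance, none should carry both alleles, although many will carry one.

6. Where a variant is predicted to alter splicing, we will examine RNA from a tissue that expresses the gene.

7. For a pair that passes these checks, we will design a genotyping assay for each allele and validate it against the confirmed family genotypes.

This analysis covers only small heterozygous variants detected in all three piglets. Homozygous variants and deletions will be sought separately, and an empty result will not exclude an allele that went undetected in the piglets themselves. Because segregation within one litter cannot prove causation, the pair will be reported as a candidate until functional evidence or further affected litters support it.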